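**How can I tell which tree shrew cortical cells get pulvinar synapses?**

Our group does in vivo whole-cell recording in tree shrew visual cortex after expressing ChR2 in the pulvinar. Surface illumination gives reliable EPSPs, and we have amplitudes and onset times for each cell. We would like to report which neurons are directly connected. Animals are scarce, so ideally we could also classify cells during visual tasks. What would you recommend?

**Best answer:** Use 1 mM tetrodotoxin (TTX) on the cortical surface, with no other drug, and keep the light strong. Under those conditions in vivo, monosynaptic EPSPs carry on while polysynaptic ones drop out.

Slice colleagues will tell you that nothing survives TTX without 4-aminopyridine (4-AP). That holds in their preparation, and the reason for the difference is unsettled, but here it means exposing an animal to a convulsant you probably don't need. Don't copy their micromolar TTX either, as deep neurons might go on spiking and make relayed input look direct. Nobody has established the lowest adequate dose.

1. Measure EPSP size and onset before any drug. Give single 2 ms pulses and brief trains at around 20 mW, in a spot around 400 µm across. Weaker flashes can slow direct responses.
2. Add the TTX, following your institution's handling rules, and wait until current injection cannot make the cell fire.
3. Run the same stimuli again. Call the cell connected if its EPSP remains. Otherwise, report no detectable direct input, because weak connections may escape you.
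4. In a subset, show that topical NBQX (20 mM) plus AP5 (30 mM) removes the remaining response. Check histologically that no local cell bodies express ChR2.
5. After about 15 cells, choose the pre-drug latency that best splits the groups. Direct responses should start within approximately 5 ms.
6. Use that threshold during your tasks, without drugs and with identical illumination. If the distributions overlap much, you will have to continue with TTX.

This approach rests on limited work in mouse motor cortex, so try it on an established direct projection in your species, ideally one with a known laminar pattern. If that fails, examine light delivery and expression first, and treat 4-AP as the fallback. Redo the calibration whenever targets are deeper, expression is poorer or light is dimmer.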